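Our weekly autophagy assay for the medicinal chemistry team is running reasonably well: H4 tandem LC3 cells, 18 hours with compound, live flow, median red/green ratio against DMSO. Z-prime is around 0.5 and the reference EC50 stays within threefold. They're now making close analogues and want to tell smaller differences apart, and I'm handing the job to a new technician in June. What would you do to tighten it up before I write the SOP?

I'd first make potency comparisons within each run, since threefold drift between weeks will hide differences between close analogues. Put a full reference curve on every plate, run analogues alongside their parent, and report relative potency. Use ten to twelve points at twofold spacing around the expected EC50, in duplicate, with three independent runs for compounds that drive decisions.

Next, standardise the cells, because density and feeding shift basal autophagy. Bank a large batch, limit use to about ten passages, reserve one serum lot, and seed to finish around 70% confluent. Use single-use compound aliquots, match DMSO at about 0.1%, and fill edge wells with PBS.

Fix the time from harvest to reading, set the cytometer to bead targets, and collect at least 5,000 live singlets per well using a locked gating template. Spread DMSO and positive controls throughout the read order to expose drift. Record viability and both raw colours too, since toxic or fluorescent analogues can distort the ratio.

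Before June, run 20 or so compounds twice and calculate the minimum significant ratio, which tells the chemists what fold difference to believe. Have the technician repeat that set as the handover test. Reasonable starting acceptance limits are Z-prime of at least 0.5 and a reference EC50 within twofold of its historical geometric mean.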